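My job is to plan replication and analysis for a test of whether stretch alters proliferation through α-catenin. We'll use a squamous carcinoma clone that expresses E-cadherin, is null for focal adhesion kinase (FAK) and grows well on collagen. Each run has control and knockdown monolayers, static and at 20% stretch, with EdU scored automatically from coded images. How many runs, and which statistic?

Scoring bias would be the usual concern, but coded images and automatic counting cover that. More interesting is that the pull engages two sets of anchors, whose messages could cancel and leave me replicating a false negative. Stretch can activate FAK even where focal adhesions are scarcely seen, probably disguising junctional growth inhibition. Labs differ on this, so in ordinary cells I'd check with an inhibitor present throughout.

That requires FAK, though, and this clone has none. Inhibitor groups would have nothing to block, so the four planned conditions stand.

I'll schedule at least four independent runs, divide each stretched EdU fraction by its matched static one, and compare log ratios between control and α-catenin knockdown.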